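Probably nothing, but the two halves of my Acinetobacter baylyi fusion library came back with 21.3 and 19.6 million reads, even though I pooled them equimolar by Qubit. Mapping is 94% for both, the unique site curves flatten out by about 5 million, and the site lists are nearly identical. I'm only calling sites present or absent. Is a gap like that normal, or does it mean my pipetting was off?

That gap is normal, and it doesn't suggest a pipetting problem. Your halves split 52:48, so each is only about 4% from a perfectly even share. Differences of 10 to 20% are routine in carefully made pools, because Qubit measures DNA mass, while read yield also depends on fragment size and the fraction of molecules carrying both adapters.

Your own checks show that it hasn't affected the result:

- Both halves have about four times the reads needed to reach the plateau, so the extra 1.7 million will add almost no real sites.
- Mapping is 94% for both, so neither is losing more reads to contaminants or adapter dimers.
- The site lists are nearly identical, which is what matters for present or absent calls.

Go ahead and call sites as planned, with no need to normalize, repool or resequence. If the halves are replicates of the same library, merge them for the final list. Expect the few sites that differ to have only a read or two, and treat those cautiously, as they can be rare clones or mapping noise.

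Next time, you can pool exactly the same way. For libraries of similar complexity, 8 to 10 million reads each would leave a comfortable margin and let you fit about twice as many on the run.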